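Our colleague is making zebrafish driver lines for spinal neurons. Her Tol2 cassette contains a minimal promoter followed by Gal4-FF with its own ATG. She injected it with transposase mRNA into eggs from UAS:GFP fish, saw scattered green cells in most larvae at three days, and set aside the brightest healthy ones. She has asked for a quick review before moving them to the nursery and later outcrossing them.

She should go ahead. Gal4-FF becomes a liability in traps where it has no start codon and is produced only as a fusion to a host protein. There the signal is probably too faint to detect, a small screen can come up empty, and Gal4-VP16 is the better default. Her cassette supplies its own ATG, so the activator is translated as a separate protein, an arrangement in which Gal4-FF works well. There is no reason to swap activators or add a comparison. She can rear the selected larvae and screen their offspring for spinal expression as planned.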